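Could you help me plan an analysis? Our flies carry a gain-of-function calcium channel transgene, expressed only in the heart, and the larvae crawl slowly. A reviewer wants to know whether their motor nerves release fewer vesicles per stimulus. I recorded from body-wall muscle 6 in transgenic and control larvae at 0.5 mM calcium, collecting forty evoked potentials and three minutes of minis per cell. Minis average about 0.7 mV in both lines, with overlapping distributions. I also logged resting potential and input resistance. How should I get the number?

Use each cell's mean mini as its quantal size, and work from the recordings you already have.

That choice becomes unsafe when an overactive calcium channel is in the motor terminal. Spontaneous events there can be inflated, probably because they contain several vesicles, and they can remain so after tetrodotoxin or calcium removal abolishes the giant ones. One then has to lower calcium for each genotype until most stimuli fail and read quantal size from the first evoked peak. Your channel is confined to the heart, and your minis match the controls, so that extra experiment is unnecessary.

1. Screen the cells for stable resting potential and input resistance, using the same criteria for both lines. Drift would make minis and evoked responses from the same cell hard to compare.
2. Detect minis with identical settings throughout, inspect the traces to remove noise, and average the amplitudes within each cell to obtain q.
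3. Measure each evoked response from the baseline just before the stimulus, and average these to obtain V. Check that both motor axons supplying the muscle were recruited, since losing one would resemble reduced release.
4. Calculate the driving force, D, as the reversal potential minus that cell's resting potential. With reversal near 0 mV and rest at −65 mV, D is about 65 mV.
5. Calculate vesicles per stimulus as m = V/[q(1 − V/D)]. This approximately corrects for the way each additional vesicle adds less voltage as the muscle depolarizes.
6. Average the cells from each larva, then compare the lines with the larva as the unit of replication.

Give the reviewer V, q and m for both lines, with a confidence interval for the difference in m and the calcium concentration stated. Include the mini distributions so that the basis for q is visible.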